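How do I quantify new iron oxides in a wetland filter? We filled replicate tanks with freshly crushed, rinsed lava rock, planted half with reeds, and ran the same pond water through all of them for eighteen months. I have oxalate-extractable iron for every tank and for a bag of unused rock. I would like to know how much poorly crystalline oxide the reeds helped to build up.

Most people would subtract the unused rock, but that can give a negative answer even when oxides have formed. Freshly crushed rock can release more to oxalate than used rock, probably from fines and damaged faces that survive rinsing but disappear with prolonged flow. Your background has probably shrunk by an unknown amount.

Calculate the planted mean minus the unplanted mean, with its uncertainty, since those tanks were leached equally long. Call that the relative effect of reeds on oxalate-extractable iron. Show the unused value alongside, and claim new oxides only with independent evidence.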